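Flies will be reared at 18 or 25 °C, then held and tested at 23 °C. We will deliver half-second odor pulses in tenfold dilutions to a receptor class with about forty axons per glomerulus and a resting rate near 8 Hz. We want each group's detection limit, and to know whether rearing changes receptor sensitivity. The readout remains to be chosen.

Temperature affects odor evaporation, but testing both groups at 23 °C removes that difference. What matters is that the limit is being sought in many parallel inputs that end together. A slight common increase is easily masked in each input, while their sum can reveal it. Recording ten of these neurons could therefore place both groups' limits too high.

Terminal imaging can succeed where spike recordings show nothing, probably because it pools axons, though the gain for your receptor is unknown. It also has a complication that pooling wouldn't predict: cooler development can enlarge terminal calcium responses without detectably changing firing, probably through more and larger synapses. You need both readouts.

1. Record spike dose-response curves for each group, treating nulls as upper bounds.
2. Image GCaMP6f in the terminals, continuing below the last dilution that evokes detectable spikes.
3. Measure the glomerulus as one region and average repeats within each fly.
4. Count only signals that exceed solvent and scale with concentration.
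5. If calcium differs between groups while firing does not, investigate synapse number, presynaptic inhibition and calcium regulation before attributing the difference to the receptors.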